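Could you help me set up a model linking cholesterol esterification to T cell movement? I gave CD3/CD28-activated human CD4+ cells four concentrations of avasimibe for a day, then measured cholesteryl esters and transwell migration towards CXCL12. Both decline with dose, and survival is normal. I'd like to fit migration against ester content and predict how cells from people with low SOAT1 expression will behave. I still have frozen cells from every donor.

Hold off on fitting, because your curve may combine two enzymes. Avasimibe lowers glucosylceramide synthase (GCS) activity in activated CD4+ cells, so their plasma membranes lose hexosylceramide and gain ceramide. People with little SOAT1 need not share that change. Whether it affects migration is unsettled, so here is how I would find out.

Thaw your cells, activate them and run four transwell conditions together: vehicle, avasimibe, pactimibe and eliglustat. Pactimibe blocks SOAT and spares GCS, so titrate it to the same ester loss without toxicity. Eliglustat blocks GCS selectively. Don't swap in D-PDMP, which can itself disturb lysosomal cholesterol.

Alongside esters and free cholesterol, measure both sphingolipids in plasma membranes. Divide each donor's treated hexosylceramide-to-ceramide ratio by their vehicle ratio. Results repeatedly under one call for a lysate GCS assay, even if ceramide stays flat.

If pactimibe slows migration with sphingolipids unchanged and eliglustat doesn't, fit your model to a pactimibe dose series and check it by SOAT1 knockout. If only eliglustat slows it, drop the SOAT1 prediction. If both do, allow for both pathways.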